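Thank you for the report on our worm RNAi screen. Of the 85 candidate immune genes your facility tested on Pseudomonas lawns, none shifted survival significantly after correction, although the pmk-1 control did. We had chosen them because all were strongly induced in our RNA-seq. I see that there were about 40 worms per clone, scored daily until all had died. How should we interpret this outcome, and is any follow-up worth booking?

Large effects from single knockdowns look unlikely, but modest ones remain possible. The pmk-1 result shows the assay detects severe defects, yet 40 worms per clone with correction for 85 tests could easily miss a 10 to 15% shift. Induced effectors are also often redundant or dispensable, and knockdown varies between clones.

One focused follow-up is worth booking:

1. Retest the top ten by effect size, using sequence-verified clones and about 100 worms in each of three independent runs, scored twice daily. Confirm knockdown by qPCR.
2. Include knockdowns of likely upstream regulators, such as atf-7 and zip-2, to lower many effectors together.
3. Add a milder exposure, such as smaller lawns, since overwhelming infections can hide modest differences. This may not apply to your assay, so check in the first run whether gaps widen.

If the candidates remain negative, try mutants lacking several related genes, or measure gut bacterial load, before considering another full screen.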